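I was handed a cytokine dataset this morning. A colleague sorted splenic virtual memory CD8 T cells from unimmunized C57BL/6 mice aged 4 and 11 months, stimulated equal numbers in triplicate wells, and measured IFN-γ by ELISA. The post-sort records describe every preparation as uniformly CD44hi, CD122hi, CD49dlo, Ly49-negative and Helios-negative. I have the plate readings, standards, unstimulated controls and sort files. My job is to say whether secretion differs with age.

Before comparing wells, I need to know that they held the same kind of cell. A sort based only on CD44, CD122 and CD49d also collects Ly49+ CD8 Tregs. Those cells are most plentiful in middle age, and the Helios+ ones make little or no IFN-γ, so they could make the older samples look weak just by taking up places in the well. Labs do not all agree about this, which makes the records for these particular cells my best check.

Those records show neither Ly49 nor Helios in any preparation at either age. The Tregs were not plated, so the ordinary analysis is right, and I have no reason to request another sort or rescale the readings.

I will fit the standard curve, make sure the samples fall within its range, apply any dilution factors and subtract the matching unstimulated values. Then I will average the triplicates to get one value per mouse and compare the ages. I can report the result as IFN-γ secretion by Ly49− virtual memory cells.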